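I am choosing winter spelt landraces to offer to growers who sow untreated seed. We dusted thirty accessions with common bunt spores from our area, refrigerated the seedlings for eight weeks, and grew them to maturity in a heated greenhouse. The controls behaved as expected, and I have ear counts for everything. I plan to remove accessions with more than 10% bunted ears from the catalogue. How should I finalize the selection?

Treat those failures as unconfirmed. In bread wheat, lengthy constant cold plus indoor growth can push field-resistant lines past 10% while controls look normal. The evidence is limited, so check your spelt by comparing verdicts in both settings.

Using the same spores, sow all accessions outside in replicated plots for two autumns. Score 100 × bunted ears / total ears, trusting passes only if the susceptible control reaches about 50%. Remove only accessions repeatedly above 10% outdoors. Keep those that fail solely indoors, noting that their resistance may depend on conditions.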